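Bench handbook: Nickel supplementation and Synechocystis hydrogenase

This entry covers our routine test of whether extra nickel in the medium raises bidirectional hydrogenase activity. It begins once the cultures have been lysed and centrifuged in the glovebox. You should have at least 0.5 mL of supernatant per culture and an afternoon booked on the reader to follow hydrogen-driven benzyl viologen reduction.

Stay anoxic throughout, and never skip the first two steps. Without them, the reaction may peak at half the speed and cease in roughly thirty minutes.

1. Desalt 0.5 mL of supernatant on a 5 mL column prewashed with 25 mL of anoxic 50 mM phosphate, pH 6.8, with 10% glycerol. Recover the protein in about 2.5 mL. Inhibitory small molecules probably stay behind.
2. Determine protein, then prepare a 0.5 mg/mL dilution containing 2.5 mM fresh reduced glutathione, because desalted extract still fades without a thiol. Save 10 mM for air-exposed samples, since it lengthens the lag.
3. Dilute elevenfold into H₂-equilibrated buffer at 30°C, with benzyl viologen at a final 1 mM. Read at 545 nm for 200 minutes.
4. Record slopes for the first, fastest, and 120–150 minute half-hour windows, because a slow start can disguise an active sample.
5. Include thiol-only and hydrogenase-free wells to exclude background reduction.
6. Run one extract before desalting, after desalting, and after adding glutathione. Gains vary between preparations and are unverified with Tris, pure H₂, or NADH or dithionite activation.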